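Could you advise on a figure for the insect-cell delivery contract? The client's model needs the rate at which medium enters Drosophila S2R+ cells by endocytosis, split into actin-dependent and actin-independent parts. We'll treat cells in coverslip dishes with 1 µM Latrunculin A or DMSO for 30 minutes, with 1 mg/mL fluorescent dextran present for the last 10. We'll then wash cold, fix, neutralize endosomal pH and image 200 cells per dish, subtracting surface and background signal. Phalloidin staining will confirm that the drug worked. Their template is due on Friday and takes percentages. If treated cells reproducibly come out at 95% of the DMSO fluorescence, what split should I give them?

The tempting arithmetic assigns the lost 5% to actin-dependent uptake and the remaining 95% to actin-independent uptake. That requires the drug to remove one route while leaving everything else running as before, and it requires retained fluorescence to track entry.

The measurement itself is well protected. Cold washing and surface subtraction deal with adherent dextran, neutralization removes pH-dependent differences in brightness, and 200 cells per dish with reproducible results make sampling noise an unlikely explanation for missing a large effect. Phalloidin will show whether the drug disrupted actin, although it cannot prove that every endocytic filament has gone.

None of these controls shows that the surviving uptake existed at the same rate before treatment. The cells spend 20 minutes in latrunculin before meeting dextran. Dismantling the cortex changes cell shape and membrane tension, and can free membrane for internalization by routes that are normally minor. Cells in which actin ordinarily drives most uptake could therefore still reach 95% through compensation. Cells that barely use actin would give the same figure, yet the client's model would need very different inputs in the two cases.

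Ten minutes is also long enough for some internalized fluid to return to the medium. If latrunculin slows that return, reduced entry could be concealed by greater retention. What if the drug halved entry and also stopped that return? Control cells would fill quickly and begin to level off, while treated cells would fill slowly but keep everything. The curves would eventually meet, and a measurement near that point would reproducibly suggest that actin did almost nothing. Sampling near the start would show the halving. Full compensation, by contrast, would leave no early gap, so the same measurement tests that worry too.

Nothing in your design predicts where the curves meet. It took experiments on S2R+ cells, still limited in number, to find that their fluid efflux is substantial within minutes, that latrunculin does suppress it, and that the drug tends to cut one-minute uptake by half or more. That is a rough guide, and your own dishes must provide the contract figure.

Give no percentages from the ten-minute result, since the actin-dependent share is probably far above 5%. Confine dextran to the final minute of treatment and calculate the split from that run, asking for more time if necessary. If the signal is faint, raise the dextran concentration and keep the pulse short.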